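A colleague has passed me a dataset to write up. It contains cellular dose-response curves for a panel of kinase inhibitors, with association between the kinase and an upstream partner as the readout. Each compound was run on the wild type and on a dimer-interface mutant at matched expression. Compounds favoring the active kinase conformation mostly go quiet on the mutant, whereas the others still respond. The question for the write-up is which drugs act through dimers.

What catches my eye is that the losses sort by the conformation each drug prefers. An interface can be coupled to the drug pocket, so a mutation there may disfavor the very shape that one class binds. I could be looking at a map of lost affinity. Matched expression does nothing to exclude that, and I need to qualify the mutant compound by compound.

1. I will measure binding before interpreting any curve. With each purified kinase domain, I will find the Kd of a fluorescent ATP-site tracer and then the displacement IC50 of each inhibitor. From these, Ki = IC50 / (1 + [tracer]/tracer Kd). Protein must be dilute enough to avoid depleting ligand, or different affinities may look alike.

2. I will measure drug-induced dimers of both constructs in cells, by BRET, over the full dose range. Some inhibitors can overcome a damaged interface.

3. I will express Ki, dimer EC50 and partner EC50 as mutant over wild type, keeping the unnormalized amplitudes alongside. If a compound binds fivefold more weakly, its titration should reach at least fivefold higher, as solubility and cell health permit.

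4. I will then sort the panel. Quiet compounds with impaired binding are confounded. Responsive compounds that still make dimers are uninformative. Only those with normal binding and no dimers can speak to the question, with silence favoring dependence and a response favoring independence. If the cellular shift greatly exceeds the biochemical one, I still need comparable cellular occupancy before relying on it.

5. I will look for outside support by testing a dimer-enhancing mutant without drug and plotting dimerization potency against readout potency. These can point to a contribution, though they cannot establish necessity.

If neither this mutant nor another meets both conditions, my write-up will show the responses and say plainly that we cannot yet tell which require dimers.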